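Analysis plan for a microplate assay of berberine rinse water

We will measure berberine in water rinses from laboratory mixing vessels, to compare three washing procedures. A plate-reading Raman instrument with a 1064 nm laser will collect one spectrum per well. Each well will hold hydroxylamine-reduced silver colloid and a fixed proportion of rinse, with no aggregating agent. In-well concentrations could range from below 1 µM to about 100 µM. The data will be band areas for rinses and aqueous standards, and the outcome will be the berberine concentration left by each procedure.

No concentration will be reported from a single well. Berberine's SERS signal on this colloid peaks near 1 µM and is low and flat from 10 to 100 µM, with a similar shape at 1064 nm as at 532 and 785 nm. A heavily contaminated rinse could therefore read as cleaner than a lightly contaminated one.

We will first map the response in our plates with standards at final concentrations of 0.1, 0.5, 1, 5, 10 and 100 µM. The response will be the area from 1242 to 1308 cm⁻¹. We will locate the maximum from these areas alone, then add standards below it to define a usable rising range.

All wells will use one colloid batch. Additions will be staggered to match the reading order, so every well has the same age when measured. Fading over a day varies with concentration, so one common correction would not remove it.

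Each rinse will be diluted in closely spaced steps, and each dilution will go into fresh colloid in the same proportion. We will not substitute one large dilution, which could pass over the maximum and resemble an ordinary decline.

If the area falls steadily from the first step, we will calibrate in that range. If it rises or stays level, we will extend the series and map the curve, then quantify from dilutions on the low-concentration side of the maximum. Each result will be the calibrated in-well concentration multiplied by the total dilution, including that into colloid.

The peak is established for berberine in water, but not in real sample matrices. We will therefore repeat the standard scan in berberine-free rinse from each procedure and use the matching curve.

The washing procedures will be compared only on concentrations obtained this way. A rinse with an unresolved series will be measured again before it enters the comparison.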